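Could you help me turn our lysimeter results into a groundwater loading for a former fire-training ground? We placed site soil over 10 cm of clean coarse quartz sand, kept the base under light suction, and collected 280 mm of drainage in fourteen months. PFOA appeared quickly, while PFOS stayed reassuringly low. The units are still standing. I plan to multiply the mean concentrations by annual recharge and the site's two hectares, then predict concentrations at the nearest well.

Your PFOS had to cross ten centimetres of drained sand. Air-water interfaces there can delay it by roughly 65 mm of drainage per centimetre, so breakthrough might need 650 mm, and you collected 280. PFOA is retained far less.

Before scaling up, extract the sand with its pore water. Add that PFOS to the leachate total and divide by the collected water volume to estimate your source concentration. The delay could be wrong severalfold, so check it with PFOS and a conservative tracer in fresh sand under comparable unsaturated flow.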